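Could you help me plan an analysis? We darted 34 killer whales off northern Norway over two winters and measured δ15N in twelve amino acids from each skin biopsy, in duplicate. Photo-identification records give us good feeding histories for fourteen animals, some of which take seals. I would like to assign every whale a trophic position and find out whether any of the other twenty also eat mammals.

Use proline and phenylalanine: TP = 1 + (Pro − Phe − 3.1)/4.5. This gives plausible trophic positions in Norwegian killer whale skin. The standard glutamic acid equation runs about two levels low, because its gap widens less per step than assumed.

Start with your fourteen documented whales, dropping peaks too small to give consistent duplicates. Their estimates should approach one plus the diet-weighted mean TP of their prey. Results elsewhere are mixed, and species can be misranked, so abandon the estimates if this check fails badly.

If it passes, apply the same constants to everyone. Expect uncertainty of about 1.5 levels. Much of that is shared, which helps comparisons, but only within this population's skin samples.

Occasional seal meals may not show in TP, and threonine is no dependable substitute. Cluster untransformed alanine, aspartic acid, glutamic acid, glycine, leucine, lysine, phenylalanine, proline and serine values using Euclidean distance and complete linkage. Label the clusters from your documented whales. Treat assignments as provisional, and remember that skin records only recent months.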